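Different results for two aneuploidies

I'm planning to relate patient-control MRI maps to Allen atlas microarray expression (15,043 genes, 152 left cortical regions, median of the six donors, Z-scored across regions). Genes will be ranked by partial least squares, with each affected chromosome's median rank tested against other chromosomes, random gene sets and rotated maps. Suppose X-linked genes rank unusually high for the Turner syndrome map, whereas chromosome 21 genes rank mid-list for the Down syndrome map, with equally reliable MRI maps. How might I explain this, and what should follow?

An atypical donor is an unlikely explanation. Taking the median across donors limits any one brain's influence, and both analyses use the same expression matrix. That brain would have to shift hundreds of X-linked genes towards the Turner pattern despite the median.

Biology offers better candidates. The Turner result suggests that regional vulnerability follows normal expression of the affected chromosome, plausibly involving genes that escape X inactivation. In Down syndrome, a few dosage-sensitive genes could drive the anatomy without moving the chromosome's median rank, or genes with opposing patterns could cancel. Trisomy could also act through genes on other chromosomes, or during fetal development, which an adult atlas misses.

Next, inspect the full distribution of chromosome 21 ranks, test predefined dosage-sensitive subsets on both chromosomes, and repeat the analysis with developmental expression data. Test the contrast between syndromes directly, too. For now, the reading is that Turner anatomy tracks chromosome-wide adult expression, whereas Down syndrome anatomy shows no such alignment and may depend on fewer genes or earlier events.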